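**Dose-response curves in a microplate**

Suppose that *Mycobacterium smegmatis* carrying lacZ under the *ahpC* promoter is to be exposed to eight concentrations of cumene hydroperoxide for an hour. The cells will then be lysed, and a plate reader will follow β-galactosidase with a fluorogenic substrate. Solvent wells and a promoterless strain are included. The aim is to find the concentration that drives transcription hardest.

The brightest well need not contain the most transcript. In this bacterium, cumene hydroperoxide raises *ahpC*-lacZ activity less than it raises the mRNA. A fluorogenic substrate still measures that enzyme, and neither planned control exposes the shortfall. How the gap varies with dose is unsettled, so the peak could be misplaced.

Test each concentration you intend to plot.

1. Incubate extract from untreated reporter cells with oxidant or solvent for an hour, and assay it beside oxidant-only blanks. A loss of activity rules out the enzyme at that dose.
2. Where activity survives, measure enzyme and lacZ mRNA in the same treated and control cultures, in at least three independent replicates. Use quantitative RT-PCR with a treatment-stable reference and controls lacking reverse transcriptase.
3. Subtract the reference threshold cycle from the lacZ one to obtain ΔCt. At near-perfect efficiency, induction is 2^(ΔCt control − ΔCt treated).

Accept fluorescence only where the fold change in background-subtracted activity per milligram of protein matches this closely enough to distinguish neighbouring doses. Otherwise, build the curve from mRNA.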